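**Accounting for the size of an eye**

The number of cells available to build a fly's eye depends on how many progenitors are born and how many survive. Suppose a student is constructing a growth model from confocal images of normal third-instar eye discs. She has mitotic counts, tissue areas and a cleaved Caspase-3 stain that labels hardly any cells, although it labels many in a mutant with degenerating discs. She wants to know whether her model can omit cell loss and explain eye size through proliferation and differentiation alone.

A stain that readily detects induced death can miss the death that accompanies normal development. Anti-cleaved Caspase-3 can behave this way in eye discs. The bright mutant shows that the reagents work, but leaves their sensitivity in healthy tissue unknown. If the student drops cell loss on this basis, any undetected death will be absorbed into her estimates of growth. Additional discs would only make the biased answer look more precise.

She should first examine normal discs with an antibody to cleaved Dcp-1, a fly effector caspase. This can reveal a band of dying progenitors just anterior to the morphogenetic furrow. The evidence is slender, however, and some laboratories see almost nothing with Dcp-1 either. As the difference is unexplained, she must check her own stock, as follows.

1. Stain with anti-cleaved Dcp-1 (Cell Signaling, Asp216), beginning at 1:200. Run Caspase-3 alongside on sibling discs, as the shared rabbit host prevents ordinary double labeling.
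2. Counterstain with phalloidin to place the furrow, take confocal stacks and examine the tissue directly ahead of it.
3. Make maximum projections and trace the eye field anterior to the furrow. Tracing the entire disc would bury a local signal in unlabeled area.
4. Set a threshold that captures labeled cells, and change neither it nor the acquisition settings between specimens.
5. Divide the Dcp-1-positive pixels within each tracing by all pixels within it to obtain the apoptotic index. Report this with the marker and the signal's location.
6. Test any signal by jointly knocking down *reaper*, *hid* and *grim* in progenitors with *optix*-GAL4. Apoptotic labeling should almost vanish.

A confirmed band means that the model needs a loss term. The index cannot supply its value directly, because labeled area is not deaths per hour. If both stains are nearly empty, she can report that little apoptosis was detected, but zero loss remains an assumption, and she should test how much her predictions depend on it.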